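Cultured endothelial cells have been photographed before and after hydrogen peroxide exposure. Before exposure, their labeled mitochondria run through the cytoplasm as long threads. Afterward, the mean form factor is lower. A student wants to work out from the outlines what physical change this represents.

A thread's outline has much more perimeter than a circle of equal area. For length L and small width w, perimeter is approximately 2L and area approximately Lw. Substituting into perimeter²/(4π × area) gives roughly L/(πw). Cutting threads shorter at constant width therefore lowers form factor toward the circular limit of 1.

Objects that start at that limit can instead gain score by budding, which makes an increase ambiguous. These mitochondria started as long threads, far above it. The ordinary interpretation holds, and the decrease supports fragmentation.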